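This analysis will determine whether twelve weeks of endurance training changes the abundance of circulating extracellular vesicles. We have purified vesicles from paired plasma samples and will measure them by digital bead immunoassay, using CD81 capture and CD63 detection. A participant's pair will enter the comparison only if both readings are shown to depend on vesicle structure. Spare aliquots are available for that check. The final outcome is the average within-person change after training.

Eligibility will be judged from detergent-free aliquots sonicated for about 20 minutes with cooling. At equal input, we will calculate (sonicated − blank)/(untreated − blank) and accept values near zero. Because support for this duration is limited, a pilot time course will fix the time and cutoff beforehand. Training effects will then be estimated from the untreated readings.

Tween-20 lysis will not decide eligibility. It can nearly triple the signal, probably by generating additional fragments bearing both markers, and could therefore make us exclude participants whose samples are valid.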